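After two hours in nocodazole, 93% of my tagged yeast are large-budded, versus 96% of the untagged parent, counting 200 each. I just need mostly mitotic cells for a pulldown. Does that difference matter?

No, go ahead with the pulldown. That is 186 versus 192 cells out of 200, well within counting noise, and both are good arrests.

Harvest both strains at about two hours as you did here, since cells can slip out of a prolonged arrest. Chill and freeze or lyse them promptly, because they start to recover once the nocodazole is washed away.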